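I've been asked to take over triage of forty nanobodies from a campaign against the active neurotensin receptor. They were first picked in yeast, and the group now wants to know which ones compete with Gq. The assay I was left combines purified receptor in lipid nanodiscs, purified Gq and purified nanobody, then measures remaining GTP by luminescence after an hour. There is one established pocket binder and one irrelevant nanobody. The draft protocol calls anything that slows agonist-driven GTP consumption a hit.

My first question is whether a real pocket binder could look like an enhancer here. That can happen in yeast reporters read over many hours, where a coexpressed stabilizer apparently helps a poorly trafficked receptor reach the surface. The gain in receptor can exceed the loss in signaling per receptor, so a screen for inhibition would throw that clone away.

That route needs a cell making and transporting receptor. My receptor is purified, sits in nanodiscs, and is dispensed in a fixed amount. The yeast origin of the clones has no bearing on this. Competition should slow turnover, so I will keep the draft's hit rule.

1. I will choose receptor and Gq concentrations that keep GTP consumption linear over the hour.
2. Each plate will carry the established binder, the irrelevant nanobody, wells without agonist, and wells with Gq and empty nanodiscs.
3. I will preincubate receptor with agonist and each nanobody, in matched buffer and in triplicate, then add Gq and GTP.
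4. I will convert luminescence to GTP consumed using a standard curve. More light means more GTP left and therefore less turnover.
5. After subtracting consumption by Gq with empty nanodiscs, I will divide each candidate's value by the irrelevant control's. Clones reproducibly below the control's scatter will go on to full titrations and be ranked by potency.
6. I will test those clones with Gq alone, with the detection reagents alone, and with an unrelated receptor, to remove off-target effects.
7. I will check whether more Gq weakens the inhibition, as competition predicts, and look for increased agonist affinity to confirm active-state preference.

The report can then list the confirmed inhibitors in order of potency, with no correction for receptor delivery.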